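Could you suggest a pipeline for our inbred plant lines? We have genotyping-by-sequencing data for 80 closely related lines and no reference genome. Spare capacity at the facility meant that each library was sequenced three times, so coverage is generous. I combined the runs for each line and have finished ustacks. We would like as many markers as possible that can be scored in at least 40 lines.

Your generous coverage is what catches my attention. With the standard cstacks merge, extra reads can actually reduce the shared tags recovered, and sometimes most disappear unannounced. Accumulated errors might make deep loci resemble repeats, although that explanation is unproven.

1. Write all the lines' consensus sequences into one FASTQ, using fixed high quality scores and unique headers that identify the line.
2. Feed this back to ustacks with `-m 1`, so that a lone consensus counts. Try `-M 1` for such similar inbreds.
3. Retain clusters representing 40 or more lines.
4. Search these against themselves with blastn, keeping one member of every group matching at 98% or better. Otherwise, alternative alleles align to different tags and their SNPs go uncalled.
5. Map the trimmed reads with Bowtie 2 and genotype with GATK, asking for roughly eight reads per call.

Support comes from only a few plants and older Stacks releases, so subsample your reads and try both merges. A healthy shared-tag count climbs with depth and then levels off.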